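How much does passing one checkpoint prove? Bacillus spores can retain a plasmid's resistance marker yet lack the fluorescent label that it encodes. The reason is uncertain, but labelling also requires the protein to be made, assembled and kept attached.

Likewise, fly larvae with weakened hormone synthesis can moult once on extra cholesterol, probably using leftover enzyme activity, and then stall. Calling this rescue wrongly blames cholesterol supply. Both checkpoints precede harder requirements.

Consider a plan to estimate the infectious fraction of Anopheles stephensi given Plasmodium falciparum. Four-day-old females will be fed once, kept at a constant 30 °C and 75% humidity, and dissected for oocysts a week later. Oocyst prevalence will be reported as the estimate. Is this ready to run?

The plan scores a stage partway to the outcome, so any subsequent failure counts as success. Oocysts resemble the retained marker or the single moult, and infectiousness may be overstated.

In laboratory Anopheles gambiae, heat also defeats established infections. The share of oocyst carriers that ever acquire salivary gland sporozoites falls from nearly all to roughly 14% at 30 °C, declining steeply above 28 °C. For A. stephensi this is only a suspicion, so add a 26 °C group and dissect glands daily in both until prevalence plateaus. Estimate conversion at each temperature, separately from establishment and speed. If half had oocysts and the plateau were 10%, you would report conversion as 0.10/0.50, or 20%, and the infectious fraction as 10%.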